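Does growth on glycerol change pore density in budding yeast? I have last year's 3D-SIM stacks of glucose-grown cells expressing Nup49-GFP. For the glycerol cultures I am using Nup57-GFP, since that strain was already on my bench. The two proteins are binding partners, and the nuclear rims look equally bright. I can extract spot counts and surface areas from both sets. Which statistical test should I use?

No test can separate carbon source from marker in those data, because they changed together. In fission yeast, counts differ reproducibly between tagged nucleoporins, and even equally bright partners can disagree. That evidence is limited to one species and pipeline, so you will have to find out how well your pair agrees.

Grow the Nup57-GFP strain in both media and image the cultures in the same session. Repeat with independent cultures, including glucose-grown Nup49-GFP alongside. This gives you a new baseline and shows the direction and size of any offset from the old strain.

Keep the detection settings fixed, select one cell cycle stage, and calculate spots per unit surface area. Divide each Nup57-GFP density by that session's mean for Nup57-GFP in glucose, since counts shift between replicates even with one tag. Then ask whether the mean glycerol ratio differs from one, treating each independent experiment as one observation.

For confirmation, put Nup49-GFP through both media too. The two markers can support the same relative change while giving different raw counts.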